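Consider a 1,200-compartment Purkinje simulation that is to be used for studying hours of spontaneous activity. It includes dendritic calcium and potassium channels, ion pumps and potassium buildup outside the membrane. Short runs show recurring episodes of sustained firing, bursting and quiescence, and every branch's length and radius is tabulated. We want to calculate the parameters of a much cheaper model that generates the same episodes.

Sustained firing occurs while potassium current restrains the dendrite's own calcium spikes, and bursting follows their release. A cheap model must therefore preserve both the membrane machinery and its separation from the soma.

Begin with axial conductance, which is proportional to r²/l. Parallel branches of similar length add their cross sections, giving an equivalent radius √(Σrᵢ²). Assign the weighted length Σ(lᵢrᵢ)/Σrᵢ, and form three consecutive cylinders this way, keeping the original soma.

Averaging lengths makes this chain short. Somatic activity then probably releases calcium spikes immediately, so the tonic episode disappears. In neocortical pyramidal models, shortening can remove bursting instead. Since added load supplies no distance, the key step is to interpose a long, narrow cylinder with the dendrites' active and passive properties. Take 400 µm by 3 µm in diameter provisionally. Use smooth-dendrite capacitance for the two proximal cylinders and spiny-dendrite capacitance for the two distal ones.

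Next, membrane totals equal density times area. Define C = original dendritic area/Σ(2πrl), summing over all four cylinders, and multiply dendritic capacitance and channel, pump and exchanger densities by C. Multiply calcium shell depth by C too, so that concentration changes stay comparable.

Now determine the connector's dimensions by matching every episode, revising C as you go. Its resistance depends on axial resistivity, so use your own value. Increase length when bursting has no tonic lead-in. When bursting is absent, test greater and smaller lengths, since it survives only within a range.

Potassium current density has also grown by C, so divide the accumulation coefficient by C and then adjust it, probably downward, to match tonic duration.

This argument is approximate, and its support is qualitative. Verify against the detailed voltages that each burst has one calcium spike and tonic firing has none. If pumps drive the cycle, increasing block should yield uninterrupted bursting and then depolarization block in both models. Synaptic responses need separate testing.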